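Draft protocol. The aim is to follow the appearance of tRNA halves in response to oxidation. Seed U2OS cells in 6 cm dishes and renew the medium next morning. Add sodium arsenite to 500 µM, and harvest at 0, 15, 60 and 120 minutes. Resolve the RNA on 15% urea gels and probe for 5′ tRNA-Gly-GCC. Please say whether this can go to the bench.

Comments. The aim names a process, but the method tests a single compound. Where several events govern a product, a time course follows whichever ones the compound happens to affect, and these need not depend on the named process.

Halves arise when RNases dissociate from the inhibitor RNH1, and build further when oxidation disables RTCB ligase. Arsenite brings about only dissociation, and peroxide only ligase inhibition. Moreover, arsenite's cleavage persists in the antioxidant N-acetylcysteine (NAC). Your curve could thus omit the ligase's contribution while presenting an antioxidant-resistant response as oxidative. Other groups' results differ, so verify the pattern as you make these changes.

1. Replace arsenite with 100 µM menadione, ending at two hours. It produces both events, and NAC abolishes its effect.
2. Include vehicle, 5 mM NAC, and menadione plus NAC. Keep a two-hour arsenite pair, with and without NAC, to check the contrast.
3. Probe additionally for precursor tRNA-Tyr fragments, which signal RTCB inhibition and can appear by 15 minutes.
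4. Confirm that NAC removes menadione's halves, then repeat with a non-thiol antioxidant, since NAC can react with menadione itself.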